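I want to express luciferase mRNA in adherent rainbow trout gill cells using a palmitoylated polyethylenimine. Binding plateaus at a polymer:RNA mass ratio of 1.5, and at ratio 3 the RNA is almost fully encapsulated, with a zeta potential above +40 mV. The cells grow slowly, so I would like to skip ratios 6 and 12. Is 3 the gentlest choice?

You cannot predict that until you measure particle size. A lipid-modified polycation may need more polymer to stay dispersed than to bind RNA, and neither encapsulation nor high charge excludes aggregation. Ratio 3 could be both your most toxic and your brightest condition, probably because aggregates settle onto the monolayer.

1. Before spending cells, size ratios 3, 6 and 12 by dynamic light scattering after your actual complexation time, and again in culture medium. Treat diameters around a micron as a warning.
2. Remake any aggregating ratio in buffer near pH 5.4, keeping polymer and RNA amounts unchanged, and size it again.
3. Compare viability and luciferase at a fixed RNA dose, with untreated, buffer-only and polymer-only controls. If acidic mixing shrinks the particles and restores viability, aggregation is implicated, although pH may change other properties too.
4. Choose a dispersed, well-tolerated preparation with enough expression. Try a higher ratio first, since acidic mixing can reduce delivery.

Evidence for this behavior is narrow and comes from human cancer lines, so let your gill cells set the thresholds.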